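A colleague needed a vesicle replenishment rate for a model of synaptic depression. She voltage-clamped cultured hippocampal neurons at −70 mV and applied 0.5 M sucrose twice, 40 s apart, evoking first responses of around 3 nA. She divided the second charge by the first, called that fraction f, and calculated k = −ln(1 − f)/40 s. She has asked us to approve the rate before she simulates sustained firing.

The rate is not ready, because f may include a recording artifact. Sucrose can itself raise access resistance, perhaps twofold by the second pulse, although evidence for that size is thin. At 3 nA and 70 mV of driving force, an extra 8 MΩ uncompensated makes a fully recovered peak look about a quarter smaller. Charge usually suffers less, but k would still be too low and the simulated depression too deep.

She should measure resistance about 100 ms before each pulse, dividing a 5 mV hyperpolarizing step by its peak capacitive current. If her sweeps lack these steps, she needs new recordings.

Next, she should rescale each trace as I/(1 − I × R/V), using magnitudes, where R is that pulse's uncompensated resistance and V is the driving force. Subtracting the steady state, integrating and recalculating k will show how sensitive her model is to the error.

The raw ratio supports only relative comparisons between similarly recorded groups. Even the corrected rate is approximate, and requires complete depletion and no lingering desensitization.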